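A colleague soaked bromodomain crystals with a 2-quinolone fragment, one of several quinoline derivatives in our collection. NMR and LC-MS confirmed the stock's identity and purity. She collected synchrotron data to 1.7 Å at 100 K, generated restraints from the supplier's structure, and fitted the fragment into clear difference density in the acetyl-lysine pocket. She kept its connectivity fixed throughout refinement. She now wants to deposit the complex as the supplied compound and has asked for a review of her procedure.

Her procedure is appropriate, and she can finish in the usual way.

The supplied connectivity deserves suspicion when the ligand is a quinoline N-oxide. Its oxygen can move from nitrogen to a ring carbon, apparently during synchrotron exposure, so a pure stock does not establish what is in the crystal. The evidence for this is limited, but it justifies locating such a ligand's oxygen in omit density before choosing which isomer to deposit.

Her fragment, however, was a 2-quinolone from the start. Its oxygen is already on carbon, and it has no N–O bond to rearrange. There is no reason to refine competing isomers or split the frames by dose to look for that reaction. The ordinary checks are enough:

1. Confirm that the restraint file matches the supplied compound, with a planar lactam, a C=O distance near 1.24 Å, and the correct hydrogens. Refinement will enforce any mistake in that file.
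2. Compare the pose with the difference map calculated before the ligand or pocket waters were added. Use the fused ring shape and substituents to rule out a flipped fit.
3. Complete refinement, comparing the ligand's B-factors with those of nearby protein atoms. Refine a single occupancy for the fragment if the site appears partly filled.
4. Inspect the remaining difference peaks, real-space fit, geometry and clashes. Check that hydrogen bonds pair donors with acceptors at sensible distances.
5. Run the deposition validation and resolve any ligand outliers.
6. Deposit the coordinates and structure factors using the chemical definition of the supplied 2-quinolone, and record the soaking and collection conditions.

If these checks pass, she can describe the contacts as those of the fragment she added.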